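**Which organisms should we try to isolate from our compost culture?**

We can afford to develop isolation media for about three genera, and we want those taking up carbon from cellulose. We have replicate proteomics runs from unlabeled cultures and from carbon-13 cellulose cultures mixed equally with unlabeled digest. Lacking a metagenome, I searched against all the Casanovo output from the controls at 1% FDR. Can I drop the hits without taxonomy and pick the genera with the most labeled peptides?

**Best answer**

Redo the search before ordering media. Your database includes wrong, equal-mass versions of real peptides, and because they were derived from your spectra, some will have beaten the correct sequences despite FDR control. Those hits without taxonomy may be hiding your best candidate. Dropping them won't return its peptides.

Pool the control predictions, keep scores above 0.99, and search again with cleavage turned off at 1% FDR. Then rerun MetaProSIP. Eliminating rivals can recover more real labeled peptides than the cutoff sacrifices.

That starting value has little support beyond simple communities, so repeat the whole search at neighboring cutoffs and see which spectra change hands. Use whichever produces the most labeled peptides present in two or more samples and matching believable compost organisms.

Now make your shortlist by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides per genus. Run similarity searches on labeled leftovers and surprises. Weigh enrichment as well as counts, which favor abundant organisms, and test the isolates on cellulose, because cross-feeders acquire label too.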